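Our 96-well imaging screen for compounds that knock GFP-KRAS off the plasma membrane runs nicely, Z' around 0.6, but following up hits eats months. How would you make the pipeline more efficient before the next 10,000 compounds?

I'd put the effort into rejecting bad hits within two weeks, using a fixed sequence of tests with pass criteria agreed beforehand. Your Z' is fine, and the months are most likely going on toxic compounds and general membrane disruptors. Run your old hits through first to see which filters would have saved the most time.

- Start with the images you already collect. Flag cell loss above roughly 30%, rounding, vacuoles and abnormal total fluorescence. A real hit should redistribute GFP without greatly changing its amount.
- Retest in triplicate, cluster by scaffold, and take the best 50 to 100 into eight-point, threefold dilutions. Look for about tenfold separation between relocalisation and toxicity at the same time point.
- Run counterscreens on the same dilutions, using GFP-HRAS and an unrelated membrane marker. Assuming this is KRAS4B, add the phosphatidylserine probe LactC2 and a phospholipidosis dye, because cationic amphiphiles are frequent hits. Decide now whether lipid-mediated mechanisms interest you.
- Sort survivors by timing. Release within minutes suggests altered electrostatics or phosphorylation, whereas a day or more suggests prenylation or lipid metabolism. HDJ2 and unprenylated RAP1A blots will identify prenylation inhibitors.
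- Buy fresh powder for the best five to ten series, check it by LC-MS, and include a few analogues. Only then test endogenous KRAS localisation, phospho-ERK and growth in KRAS-dependent versus independent lines.

Keep target identification for the two or three series that pass everything, and move hits through in batches, since chasing them individually is a major time sink.

If you can afford one change to the primary screen, add a red transmembrane marker, which gives you both a segmentation mask and a specificity control in every well. Moving to 384 wells is worthwhile only if plate handling also limits you. Before starting, set aside compound aliquots for cherry-picking so that confirmation never waits on an order.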